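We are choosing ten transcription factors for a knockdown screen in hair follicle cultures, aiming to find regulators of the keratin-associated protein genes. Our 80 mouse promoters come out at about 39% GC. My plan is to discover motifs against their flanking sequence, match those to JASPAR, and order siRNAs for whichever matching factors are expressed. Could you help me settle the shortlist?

Your shortlist could omit homeodomain factors, because their AT-rich sites may fail to stand out against equally AT-rich flanks. Before ordering, repeat the same search with a genome-wide promoter background and merge both motif lists. Then weed out compositional artifacts by asking whether each motif beats dinucleotide-preserving shuffles, concentrates near start sites, and is more conserved than neighboring bases. Give priority to expressed factors whose motifs satisfy all three checks. Support beyond one gene family is lacking, so use a known hair regulator, such as HOXC13, as a positive control.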